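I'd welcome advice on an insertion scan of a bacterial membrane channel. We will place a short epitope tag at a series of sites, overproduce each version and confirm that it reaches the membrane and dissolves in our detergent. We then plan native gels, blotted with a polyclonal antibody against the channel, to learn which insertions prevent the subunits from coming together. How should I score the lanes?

Score them in pairs, blotting each extract once for the channel and once for the tag. In overproduced P66, a bacterial channel, c-Myc-tagged mutants give native bands that antiserum misses and anti-tag catches, and vice versa. Should your channel do the same, one probe would create false assembly failures. Put equally expressed untagged wild type and a knockout on both blots, and measure channel activity separately. Count any specific full-size band as some assembly. Reserve "impaired assembly or stability" for pairs that both show only smaller forms beside fully assembled wild type.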